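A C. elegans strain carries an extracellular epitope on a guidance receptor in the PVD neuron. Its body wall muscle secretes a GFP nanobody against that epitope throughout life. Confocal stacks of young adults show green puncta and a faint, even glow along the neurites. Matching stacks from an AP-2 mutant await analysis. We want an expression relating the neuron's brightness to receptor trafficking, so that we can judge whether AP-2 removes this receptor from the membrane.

Begin with one receptor. It reaches the surface, binds nanobody, and carries it inside when endocytosed. Its replacement is labeled in turn, because the supply never stops. Green therefore records past as well as present surface exposure.

Let S be surface fluorescence, I internal fluorescence and k the internalization rate constant. Quenching, degradation and recycling take time, giving internal fluorescence an effective lifetime T. Then

dI/dt = kS − I/T.

At steady state I = kTS, so the total is

F = S(1 + kT).

A complete, lifelong block leaves only a new surface signal S′, giving

F′/F = (S′/S)/(1 + kT).

The mutant is therefore dimmer unless its surface signal rises at least (1 + kT)-fold. If kT were 5, doubling surface receptor would leave one third of the original brightness. Expecting a brighter mutant silently assumes that kT is small. If these puncta are endosomes, expect a dimmer neuron with fewer puncta.

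Since kT = I/S, the decisive measurement comes first.

1. In wild type, divide summed punctate by summed diffuse green, after background subtraction, to estimate kT roughly. If surface signal dominates, a block may indeed brighten the cell.
2. Validate that assignment by photobleaching directly tagged receptor. Surface receptor recovers laterally, while isolated vesicles recover poorly. Surface clusters can also be immobile, so check overlap with AP-2 and RAB-7.
3. Add a cytoplasmic red tag. Red-only puncta suggest biosynthetic carriers, and double labeling indicates surface exposure. Confirm that green requires the epitope.
4. Measure total green and puncta per micron in each genotype. If both fall, suspect reduced uptake, after checking red expression, cell body retention and nanobody secretion.
5. Shift temperature-sensitive dynamin animals and controls identically. Puncta loss supports endocytic origin. Persistence does not exclude it, so verify the block and consult the markers.
6. Assess receptor distribution with a direct endogenous tag.

Evidence for internal dominance is narrow and indirect, so measure the effect for this receptor.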